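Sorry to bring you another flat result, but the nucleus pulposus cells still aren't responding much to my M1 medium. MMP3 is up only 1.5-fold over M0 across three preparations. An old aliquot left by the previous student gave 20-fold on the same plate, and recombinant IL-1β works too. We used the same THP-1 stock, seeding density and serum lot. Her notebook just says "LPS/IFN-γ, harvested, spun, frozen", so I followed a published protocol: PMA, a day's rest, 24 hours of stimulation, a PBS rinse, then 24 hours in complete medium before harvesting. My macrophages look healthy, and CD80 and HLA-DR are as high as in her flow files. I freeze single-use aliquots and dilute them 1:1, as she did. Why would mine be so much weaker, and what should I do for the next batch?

My best bet is that she harvested the stimulation medium itself, while your rinse discards it. Most TNF-α and IL-1β is released in those first 24 hours, and surface markers stay high after secretion falls. Her medium would also contain LPS and IFN-γ, which can act directly on nucleus pulposus cells. Your positive controls show the assay is fine.

For the next batch, I'd split one preparation:

1. Collect the 24-hour stimulation medium without rinsing, then rinse and collect your usual second harvest.
2. In parallel wells, stimulate for 3 to 4 hours, rinse well and collect 24 hours later. This should keep more of the early output with little carryover.
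3. Incubate LPS/IFN-γ medium without cells for 24 hours to measure the effect of carryover alone.
4. Test all four at 1:1 beside M0 and her aliquot, saving some of hers and each harvest for IL-1β and TNF-α ELISAs.

If the first harvest works and the cell-free control doesn't, use it and keep that control in every experiment. If the control is also strong, much of her 20-fold was probably direct stimulation, and the short pulse is the cleaner model, provided it retains those cytokines. Otherwise, measure a cytokine panel in three first harvests and add recombinant factors to fresh medium at the mean concentrations, omitting LPS/IFN-γ. Check that adding those two back reproduces the first harvest's MMP3 response, since a mismatch suggests missing factors or wrong doses.

If all yours stay weak, try fresh LPS of the type she ordered, or add 5 mM ATP for the last 30 to 60 minutes to release IL-1β, with a matched control.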